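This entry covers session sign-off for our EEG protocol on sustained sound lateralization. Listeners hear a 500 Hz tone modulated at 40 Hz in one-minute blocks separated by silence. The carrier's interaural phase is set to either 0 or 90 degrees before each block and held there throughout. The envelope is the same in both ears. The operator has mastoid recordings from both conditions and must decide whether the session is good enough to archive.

1. Compare the 40 Hz amplitudes as usual, averaging complex spectra first to reduce noise. Regular phase switching can add a harmonic to this bin and inflate it, which favors modulation near 80 Hz. Here, phase stays fixed within blocks, so no switching harmonic exists and 40 Hz remains suitable.
2. Check neighboring noise bins and rejection counts if amplitudes differ markedly, because these help distinguish poor recording from a real response difference.
3. Archive the session if both conditions show clear responses and similar, acceptable noise, since that indicates consistent recording.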